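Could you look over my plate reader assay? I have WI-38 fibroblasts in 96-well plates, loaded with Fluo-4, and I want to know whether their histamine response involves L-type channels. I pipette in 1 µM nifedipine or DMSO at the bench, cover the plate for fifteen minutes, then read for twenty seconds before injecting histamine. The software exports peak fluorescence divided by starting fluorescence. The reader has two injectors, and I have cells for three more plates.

Move the nifedipine addition inside the reader so that you record its entire effect. The drug alone can elevate Ca²⁺ in some fibroblasts. That would inflate the starting fluorescence you divide by, imitating inhibition, and even a brief rise could leave stores depleted. How widely this happens is poorly documented, so let your wells decide.

Spend the first plate checking for channels. Exchange into buffer with about 50 mM KCl substituted for equimolar NaCl while recording, include normal-buffer exchanges, and finish with histamine. If histamine works and potassium does nothing, L-type entry is improbable and you can stop.

Otherwise, read the second plate untreated for two minutes, inject nifedipine or DMSO, and keep reading for your full fifteen minutes. Calculate (F − F₀)/F₀, where F is background-corrected fluorescence and F₀ is its pre-injection mean.

Should nifedipine exceed DMSO and noise, replace it with a structurally different blocker and repeat that check. Use the third plate to see whether a blocker with a flat trace reduces both potassium and histamine responses. You need both reductions, confirmed on independent plates.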